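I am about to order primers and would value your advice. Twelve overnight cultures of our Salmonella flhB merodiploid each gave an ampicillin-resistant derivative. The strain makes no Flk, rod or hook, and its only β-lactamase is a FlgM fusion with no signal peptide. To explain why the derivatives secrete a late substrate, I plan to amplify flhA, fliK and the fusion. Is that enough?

Sequencing switch genes and the reporter is customary, but it misses two likely causes once recessive flhB mutations are covered. Possibly half your derivatives export the normal fusion through Sec because of secY (prl) mutations. The proportion is uncertain, so check each by deleting fliP. Persistent resistance calls for secY primers.

Lost resistance calls for fliQ, fliP and fliR primers, used on the undeleted derivative. Partial defects in this pore apparently hold FliK up long enough to trigger the switch, even though it has no structure to measure.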